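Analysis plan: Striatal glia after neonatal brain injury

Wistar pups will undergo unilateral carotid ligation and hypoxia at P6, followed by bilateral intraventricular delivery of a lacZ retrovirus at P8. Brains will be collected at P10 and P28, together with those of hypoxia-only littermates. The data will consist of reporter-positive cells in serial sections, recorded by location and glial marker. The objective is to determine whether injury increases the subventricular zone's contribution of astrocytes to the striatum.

We expect fewer labeled cells ipsilaterally, because injury depletes infectable progenitors even while rare stem cells multiply. Percentages alone could therefore suggest a false gain.

Because prior evidence is sparse, we will estimate R, the ipsilateral-to-contralateral labeled count ratio, at P10 and sample approximately 1/R times as much injured tissue. At P28, we will recalculate R within the striatum, adjusting for sampling. The primary outcome will be R × (ipsilateral astrocyte fraction / contralateral astrocyte fraction). Only values above one indicate more labeled astrocytes. Selective death will remain an alternative to fate switching.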